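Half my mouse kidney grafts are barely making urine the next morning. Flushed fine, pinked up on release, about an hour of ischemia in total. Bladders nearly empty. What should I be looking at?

My first bet is underperfusion of a freshly ischemic graft, since mice tolerate blood loss poorly. Give 0.5 to 1 mL of warm saline subcutaneously at closure, repeat that evening, and provide warmth overnight.

Next come urinary obstruction or leakage, then delayed thrombosis. Reopen the next oliguric mouse under anesthesia. A dilated ureter or free urine calls for a slack, untwisted reconstruction with the periureteral fat preserved. A dark, swollen graft suggests venous thrombosis, and a pale one poor inflow, so check for narrowed anastomoses.

If it's pink and unobstructed, check histology for tubular necrosis. Keep grafts cold while sewing, aim for under 30 minutes, and replace any saline flush with UW or HTK.

Mice void when handled, so confirm with creatinine if both native kidneys are out.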